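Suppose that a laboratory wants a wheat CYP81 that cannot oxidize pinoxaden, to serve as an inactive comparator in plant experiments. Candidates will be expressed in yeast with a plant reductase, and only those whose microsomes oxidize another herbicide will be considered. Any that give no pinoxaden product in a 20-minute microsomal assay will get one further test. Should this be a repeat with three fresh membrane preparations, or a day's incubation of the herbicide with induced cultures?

Misfolded protein would ordinarily be the first doubt, but activity on another herbicide shows that each candidate includes working enzyme. What separates the options is whether an absence is confirmed by the method that first produced it. Repetition guards against accidents. If a method is consistently blind to a reaction, however, its replicates will agree and all be misleading.

The method at issue is the microsomal assay, which nothing here has shown to detect pinoxaden oxidation. Certain wheat CYP81s appear inert toward pinoxaden and clodinafop in microsomes, while forming small amounts of products from both in intact yeast. The extra time is a possible explanation, as yet untested. Three more blanks could therefore lead the laboratory to choose an "inactive" comparator that metabolizes the herbicide.

The cultures are the better choice. Incubate them with pinoxaden for 24 hours, alongside empty-vector yeast given the same dose, and compare the supernatants by LC–MS. Oxidized product above that background disqualifies a candidate. Include an enzyme known to oxidize pinoxaden, and trust a blank only in a format where that enzyme gives product. Proof of expression is no substitute.

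The choice depends on the substrate. Had the comparator been wanted for nicosulfuron, intact cells could have supplied the false negative, and the work should start with microsomes, 1 mM NADPH and maize CYP81A9 as the positive control.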